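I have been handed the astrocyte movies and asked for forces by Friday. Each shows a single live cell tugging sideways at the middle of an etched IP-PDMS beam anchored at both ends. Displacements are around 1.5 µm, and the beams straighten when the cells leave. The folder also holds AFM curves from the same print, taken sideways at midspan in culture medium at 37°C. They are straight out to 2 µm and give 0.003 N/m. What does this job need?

The usual approach is to multiply displacement by the stiffness on file, and its flaw is that the stiffness may have been measured dry. Slender IP-PDMS beams can become about six times less stiff simply on immersion, so an air value would inflate every force I report.

These curves, though, were taken in warm medium. Whatever immersion does to this print is already included in the number, and I can use it as it stands. Dividing by six would count the softening twice.

The rest also lines up. The probe pushed where the cells pull and in the same direction, and the straight part of the curves covers my displacements. Each beam carries one living cell and recoils afterward.

I will therefore use F = kδ. Since 0.003 N/m is 3 nN/µm, a displacement of 1.5 µm means 4.5 nN. If a bending calculation without prestress suggests a much softer beam, I will still keep the measurement. All that remains is to convert each cell's trace and report the spread, along with the calibration conditions.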